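How cold must a bat be to count as torpid? Ecologists often compare its skin with a reading taken just before the evening flight. In chilly places that reading can itself be cold, making a torpid animal look normal. A yardstick misleads when it changes with the circumstances it is supposed to assess.

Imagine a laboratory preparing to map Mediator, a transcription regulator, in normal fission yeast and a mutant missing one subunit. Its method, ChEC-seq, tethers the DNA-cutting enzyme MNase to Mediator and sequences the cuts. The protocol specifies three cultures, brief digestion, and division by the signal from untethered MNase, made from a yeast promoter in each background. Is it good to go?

Like the evening temperature, the untethered enzyme is a yardstick that lives inside the experiment. In budding yeast, a Mediator mutation can increase its production and cutting, so that binding seems to fade even after correction for sequencing depth. In fission yeast this is a suspicion, and the shift could go either way.

To find out, the team should compare both enzymes' abundance between strains and overlay the depth-corrected control profiles. If either differs, gene ends offer an internal reference, once confirmed to be accessible, unbound and undisturbed by the mutation in this species. Cuts in the 500 base pairs before each gene are divided by cuts in the 500 centred on its end, from the same sample. The untethered enzyme is scored on its own, and should show little enrichment in either strain.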